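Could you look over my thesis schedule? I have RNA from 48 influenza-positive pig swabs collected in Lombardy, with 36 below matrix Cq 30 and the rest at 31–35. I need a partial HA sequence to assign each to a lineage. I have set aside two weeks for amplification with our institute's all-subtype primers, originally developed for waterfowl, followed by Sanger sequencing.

Make room for primer design. Waterfowl primers may leave the large majority of your swabs untyped, including the strongest, most likely because swine HA differs at their binding sites.

Begin with four alignments of recent Italian and neighbouring sequences, covering pandemic H1, avian-like H1, human-like H1 and H3. Pick a separate pair for each, bracketing the cleavage site with a product of 180–230 bases. Insist on well-matched 3′ ends, and shift an awkward primer instead of piling on degenerate bases.

Next, mix the pairs at 0.2 µM per primer in a one-step RT-PCR, using 45 cycles and annealing at 55°C. Sequence the gel-purified bands and match them to references.

Plan on about 35 sequences, counting nine tenths of the stronger group and a sixth of the weaker. This forecast is tentative, so first test known positives of all four lineages, with the institute's pair alongside. For weak swabs that yield nothing, lineage-specific multiplex RT-qPCR will often still supply a label.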